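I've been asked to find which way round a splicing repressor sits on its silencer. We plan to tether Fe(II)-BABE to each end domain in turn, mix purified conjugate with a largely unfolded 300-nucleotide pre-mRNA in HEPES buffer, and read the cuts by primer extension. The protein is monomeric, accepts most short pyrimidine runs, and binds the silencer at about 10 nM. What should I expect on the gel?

Ideally, two patches, one for each end. But I'd be offering an undemanding binder a long, empty strand. Poor sites add up when there are many of them, and a probe reports from wherever it lands. Here any stray pyrimidine run could collect conjugate and be cut. So I suspect both variants will give modest peaks over widespread cleavage, and I might decide that the repressor has no preferred orientation when it does.

Dilute nuclear extract can make such patterns clearer than purified components do, despite bringing radical scavengers, probably because its proteins take up the poor sites. That rests on one protein and RNA, so I can't say how much I'd gain.

I'll run each variant with and without 9% splicing-competent extract, plus 1 mM ATP and 20 mM creatine phosphate. RNA will be at 0.1 µM and conjugate at 0.9 and 1.2 µM, since a dose that saturates naked RNA may fall short in extract. I'll divide normalized bands by those from mock-conjugated cysteine-free protein in the matching mixture, and read orientation from the condition with the highest reproducible ratios.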